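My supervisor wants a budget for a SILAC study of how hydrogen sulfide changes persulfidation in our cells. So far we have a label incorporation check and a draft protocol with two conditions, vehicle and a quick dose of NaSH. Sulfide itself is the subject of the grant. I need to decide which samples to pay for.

If I fund only those two conditions and see no difference, I won't know whether the assay worked. That outcome is plausible. A quick dose of sulfide salt can leave the measured sites essentially at baseline in cells where most would climb with polysulfide or hours of a slow donor.

The first money therefore goes to a pilot. It needs our planned pulse, a few other doses and longer exposures, and Na₂S₄ at 200 μM for 30 minutes as the positive control. Each gets a vehicle partner and an unenriched input run, whose median non-cysteine ratio I'll divide into the enriched ratios. Purified protein would be cheaper but may not predict what cells do.

I'll also budget for tag-switch gels on matching cultures. The literature is mixed, with salts raising total signal in some cell types over 1 to 24 hours, and it is untested whether cells, timing, or assay explains that.

I'll scale up whichever sulfide condition shifts the ratios, keeping the control. If only polysulfide responds, I'll report no detectable sulfide induction under those conditions. If everything is flat, troubleshooting comes first.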